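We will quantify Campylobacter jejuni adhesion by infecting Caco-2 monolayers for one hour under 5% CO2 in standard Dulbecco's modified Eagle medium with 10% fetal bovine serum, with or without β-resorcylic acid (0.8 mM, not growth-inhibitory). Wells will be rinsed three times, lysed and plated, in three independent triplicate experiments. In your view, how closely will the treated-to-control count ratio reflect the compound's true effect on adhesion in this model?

If I follow a bacterium into the well, its first challenge is oxygen, since air with 5% CO2 holds more than C. jejuni prefers. But it is warm, supplied with CO2 and amino acids, partly protected by serum, and there for only an hour. I expect it to keep swimming and attaching. Any modest loss common to both arms cancels in the ratio.

It also meets the acid. Could that lower the pH enough to alter attachment? I am setting 0.8 mM against roughly 44 mM bicarbonate under controlled CO2, so the shift should be only a few hundredths of a unit. The bacterium experiences mostly resorcylate anion at essentially the control pH.

Next come rinsing, lysis and a wait in air before plating, probably its hardest minutes. If treatment left it more fragile, death here would look like reduced adhesion. To mimic a halving, though, a non-inhibitory exposure would have to kill half the treated cells beyond the control losses, after three rinses have removed nearly all the compound. I find that unlikely with mild lysis and prompt plating. Once the monolayer is lysed, the bacterium only needs to remain culturable, because its attachment has already determined whether it is counted.

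I therefore expect the ratio to track the true effect closely, within ordinary plating scatter. Strictly, it measures cell-associated bacteria, but those internalized by one hour should be a small minority. I would run it as planned, moving both arms promptly into microaerobic incubation.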